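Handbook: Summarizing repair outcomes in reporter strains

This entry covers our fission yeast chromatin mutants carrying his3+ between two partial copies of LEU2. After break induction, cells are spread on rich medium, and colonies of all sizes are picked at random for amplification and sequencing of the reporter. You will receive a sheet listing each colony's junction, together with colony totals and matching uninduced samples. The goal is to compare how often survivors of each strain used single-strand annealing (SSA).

SSA can be undercounted when it is scored by growth without leucine, because a colony may hold a rebuilt LEU2 and still fail on the replica. In this workflow, colonies grow without selection and every call comes from DNA. Marker expression never enters the result, so tally the sheet directly.

1. Group the colonies as SSA, end joining, parental sequence or unresolved. Keep failed reads in the last group, because they identify no pathway.

2. Divide SSA colonies by all colonies with a readable junction, and state how many were unresolved. Random picking lets this fraction represent the survivors.

3. Correct for the uninduced background, because repeats sometimes recombine before a break is induced.

4. Give a binomial interval for each culture and compare strains across independent cultures, so that sampling noise is not mistaken for a difference.

5. Report survival separately, as induced plating efficiency divided by uninduced plating efficiency. A mutant can leave fewer survivors even when those survivors use the same pathways.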